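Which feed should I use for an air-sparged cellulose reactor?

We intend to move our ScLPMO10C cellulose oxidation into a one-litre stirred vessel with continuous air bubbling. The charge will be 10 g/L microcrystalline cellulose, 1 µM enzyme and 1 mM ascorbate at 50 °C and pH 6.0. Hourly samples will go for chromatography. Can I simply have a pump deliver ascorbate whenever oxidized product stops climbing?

Top reply: In sealed, shaken tubes with that recipe, ScLPMO10C stalls because working enzyme runs out. Enzyme restores production, ascorbate doesn't, and combining them gives less than enzyme alone. Sparging might change what runs out first, but if it doesn't, your pump would be feeding uselessly.

At the plateau, distribute mixed slurry into replicate small vessels, keeping the aeration comparable. Give them buffer, enzyme, ascorbate or both, matching the initial doses and keeping final volumes equal. Measure filtered oxidized products about 20 hours later. Feed whatever gains most over buffer, preferring a single ingredient when it ties with the combination.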